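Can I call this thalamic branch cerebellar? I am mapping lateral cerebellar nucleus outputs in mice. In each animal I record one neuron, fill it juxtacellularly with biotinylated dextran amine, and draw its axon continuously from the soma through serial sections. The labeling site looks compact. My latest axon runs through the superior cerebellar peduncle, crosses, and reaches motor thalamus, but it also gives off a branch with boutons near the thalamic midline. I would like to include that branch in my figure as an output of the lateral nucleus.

**Best answer:** Yes, you can report it that way.

Midline thalamic labeling deserves suspicion when it follows a bulk injection of AAV1-Cre into the cerebellar nuclei. In that setting, virus can infect the parabrachial nucleus despite a compact site, probably by running along the peduncle. Parabrachial neurons then label places such as reuniens and the amygdala, and the reporter gives no indication of which source was responsible.

You, however, filled one neuron and followed its axon without a break from the cell body. The origin of the branch is something you have directly observed. Passing through the peduncle beside parabrachial neurons does not change whose axon it is, so you have no need for an infection screen or for excluding animals on those grounds.

Finish the reconstruction in the ordinary way:

1. Counterstain the section containing the soma and show its position inside the lateral nucleus, since this identifies the source for your reader.

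2. Align consecutive sections using vessels and cut axon ends, and photograph the branch point at high magnification through several focal planes.

3. Draw thalamic borders from the counterstain and an atlas. Midline nuclei are small, so use local cytoarchitecture to name the one containing the arbor.

4. Plot the boutons, distinguishing terminal arbors from smooth stretches that merely pass through. Correct for shrinkage if you give lengths.

5. Present the complete axon, state which side each arbor lies on, and mark any ends where the fill fades.

6. Say how many of your reconstructed neurons have such a branch.

The usual limits of single-axon work apply. One neuron shows that the branch exists without showing how common it is, and boutons seen by light microscopy are putative synapses. With that wording, the branch belongs in your figure as a lateral nucleus output.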